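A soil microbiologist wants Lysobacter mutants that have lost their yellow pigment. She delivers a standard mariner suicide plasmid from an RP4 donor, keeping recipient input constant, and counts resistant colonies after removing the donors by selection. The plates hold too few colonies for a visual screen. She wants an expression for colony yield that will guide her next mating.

Adding donors is the usual remedy, but it assumes that recipients survive. A colony requires both survival and insertion, so yield is Y = N × S × f. Here N is the donor-free recipient count, S is relative survival, and f is the edited fraction of survivors.

Without entry exclusion, extra donors mate repeatedly with recipients and can kill them. Yield drops whenever S falls proportionally faster than f rises.

Therefore, preserve S by expressing the exclusion gene trbK from the delivered DNA. Protection varies by host, so compare Y with and without it at 1:1 and 10:1.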